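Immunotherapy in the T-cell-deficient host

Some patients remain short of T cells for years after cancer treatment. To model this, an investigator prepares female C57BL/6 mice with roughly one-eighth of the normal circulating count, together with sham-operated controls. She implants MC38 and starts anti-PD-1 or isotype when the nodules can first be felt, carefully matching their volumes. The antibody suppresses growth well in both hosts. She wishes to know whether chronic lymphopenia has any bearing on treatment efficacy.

The decisive detail is that treatment began at first palpation. Even a small pool of functional T cells may control so slight and immunogenic a tumor. Matching volumes merely gives both hosts the same easy task.

Begin by piloting anti-PD-1 alone against isotype in both hosts at several sizes, including 100–200 mm³. Such tumors respond in some laboratories and resist in others, so this must be checked locally. Use any size that separates the hosts.

If none does, add chemoradiotherapy, which probably releases antigen and makes T-cell expansion in draining nodes limiting.

1. Inject 200 µg anti-Thy1.2 intraperitoneally, perform thymectomy a week later, and allow six weeks of recovery. Confirm T-cell counts below 20% of normal.
2. Implant 100,000 MC38 cells subcutaneously in the thigh.
3. At 100–150 mm³ (length × width²/2), randomize each host group to antibody or isotype. This is day 0.
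4. That day, give all four arms 12 Gy locally, with the body shielded, and cisplatin once at 4 mg/kg intraperitoneally.
5. Give anti-PD-1 or isotype at 10 mg/kg intraperitoneally on days 2, 5 and 8.
6. Measure three times weekly to the approved humane endpoint. Test host × treatment × time on log volume in a mixed model.

Pilot this regimen too, as its support is thin. Shams should show temporary slowing from chemoradiotherapy and clear added benefit from antibody, which severely lymphopenic mice may lack. Without sham benefit, the comparison is uninformative. If both benefit equally, try a harder setting, and report all settings.

In separate mice on days 6, 9 and 12, count PD-1-positive and PD-1-negative tumor CD8 cells separately, since bystanders can preserve totals. In draining nodes, count absolute CD44-positive, PD-1-positive CD8 cells, since percentages can conceal losses.

Conclusions apply to blockade after chemoradiotherapy, and the model only partly represents immune aging.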